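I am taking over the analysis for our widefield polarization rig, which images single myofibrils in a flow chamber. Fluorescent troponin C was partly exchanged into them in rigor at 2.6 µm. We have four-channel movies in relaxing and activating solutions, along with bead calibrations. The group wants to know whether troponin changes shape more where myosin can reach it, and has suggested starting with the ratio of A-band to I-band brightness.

I must take conformation from intensity-normalized orientation, because that brightness ratio already carries the history of labeling. Rigor exchange favors sites outside overlap, probably because they are less crowded. I therefore expect troponin C to be brighter in the I-band before any calcium arrives.

With 1.1 µm thin filaments, overlap during exchange ran from about 0.2 to 0.8 µm from the M-line. I'll give that stretch of thin filament and the remainder separate densities, ρ, and keep those assignments as the filaments slide. I'll fit total intensity using the beads' point spread function (PSF), initially allowing 10% nonspecific binding. Other groups' findings are inconsistent, so I'll test a uniform fit on our myofibrils too.

From the four channels I'll calculate P2 = (3⟨cos²θ⟩ − 1)/2, with θ measured between probe and filament. Regional values come from fitting the convolution ratio [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

The relaxed frames should show flat P2 despite their uneven brightness. If they do, I can compare each region's change in P2 on activation.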